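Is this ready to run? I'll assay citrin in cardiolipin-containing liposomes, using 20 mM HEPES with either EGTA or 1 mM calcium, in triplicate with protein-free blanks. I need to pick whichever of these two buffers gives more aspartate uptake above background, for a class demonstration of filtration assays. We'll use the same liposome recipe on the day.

Best answer: Setting an additive against its absence can make a general effect look specific. That's how mast cells, which bind antibodies indiscriminately, get assigned markers they lack when the control omits those antibodies. In your system, chelating calcium in low salt can abolish uptake, probably by destabilising the anionic vesicles, so calcium can masquerade as a regulator.

That may well happen, but it misleads only someone who attributes the difference to the protein. You're choosing the buffer with the stronger signal, and a gain from healthier vesicles serves your demonstration just as well. Run it as planned, subtract the blanks, and use the winner.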